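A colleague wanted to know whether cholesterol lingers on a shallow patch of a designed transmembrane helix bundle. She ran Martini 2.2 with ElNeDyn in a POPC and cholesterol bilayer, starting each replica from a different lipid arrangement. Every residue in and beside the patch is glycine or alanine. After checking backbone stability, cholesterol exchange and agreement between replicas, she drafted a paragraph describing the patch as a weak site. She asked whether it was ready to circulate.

Her reading is sound. Low occupancy in this kind of model deserves suspicion when a bulky residue, such as tyrosine, lines or borders the site. The elastic network joins only backbone beads, so that residue can turn from the core into the membrane and change cholesterol binding in every replica without disturbing backbone RMSD. In that situation, one compares its orientation with the atomistic structure and restrains it if the flip is artificial.

Here, however, the patch and its surroundings contain only glycine and alanine. Martini 2.2 represents each of these with a single backbone bead, so there is no separate side chain to swing outward. The shape of the patch is set by the very beads whose stability she has already checked. Neither an orientation analysis nor a restrained rerun would add anything.

She should report occupancy in the usual way, as the fraction of equilibrated frames with cholesterol at the patch, together with the contact cutoff, membrane composition and uncertainty across replicas. The paragraph can circulate, describing the site as weak in this model.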